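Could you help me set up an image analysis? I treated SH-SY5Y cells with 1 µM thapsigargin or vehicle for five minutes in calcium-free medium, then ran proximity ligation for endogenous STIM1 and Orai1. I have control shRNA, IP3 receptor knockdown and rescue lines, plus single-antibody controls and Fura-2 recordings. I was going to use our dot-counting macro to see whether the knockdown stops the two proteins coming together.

First choose your readout by comparing spot count, area and intensity in the control line, with and without thapsigargin. Commit to the measure that separates those conditions most reproducibly before you open the knockdown images. Depletion gathers STIM1 and Orai1 at ER-plasma membrane junctions, and spots can get bigger while their number stays flat, so your macro could miss a real response. Counts do rise in some labs. The reason for the difference is untested, which is why your own controls must decide.

Use these steps for the controls and then for the other lines. The settings are reasonable defaults that have not been formally validated.

1. Confirm that compared samples were processed together with identical amplification times, because amplification changes spot size too.
2. Use unsaturated confocal images with several pixels across the smallest spot. Keep the plane selection or projection consistent, bearing in mind that projections can fuse spots at different depths.
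3. Draw cell outlines independently of the ligation signal, then subtract background.
4. Set one threshold per experiment from the single-antibody controls, making sure it keeps the spots in vehicle-treated cells. Automatic thresholds for each image would shift your areas.
5. Run Analyze Particles in Fiji on each cell, with a minimum size that removes noise. Leave out watershed, circularity filtering and any tight maximum size, which would cut up or reject enlarged spots. Finding maxima alone loses size information.
6. Save count, total area and integrated intensity. Calculate mean spot area in µm² as total positive area divided by count, leaving it undefined for empty cells.
7. Work out the thapsigargin response within each line, then compare responses across independent experiments.
8. Check that area and intensity agree and that small threshold changes preserve the conclusion. See whether the response is lost and restored along with calcium entry in your Fura-2 recordings.

The evidence for area is limited, so estimate the effect size from your own pilot. Report area as relative proximity, since it does not give a number of complexes.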